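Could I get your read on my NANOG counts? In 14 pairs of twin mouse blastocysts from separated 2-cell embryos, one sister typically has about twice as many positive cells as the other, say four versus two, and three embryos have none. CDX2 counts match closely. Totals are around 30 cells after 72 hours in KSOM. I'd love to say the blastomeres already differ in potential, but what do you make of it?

I wouldn't claim that yet. If six positive cells fall randomly between two sisters, you get four versus two or something more uneven about 69% of the time. Mouse twins often form unequal epiblasts, even in good culture, but these counts can't establish unequal potential, and differences could also arise after splitting.

Matching CDX2 counts suggest similar overall growth. The three zeros could reflect tiny or delayed inner cell masses, or weak staining.

Next time, fix some pairs 12 to 24 hours later, add SOX17 to distinguish primitive endoderm from epiblast, and include intact staining controls. Halves can stay small in KSOM, so also try some in a single-step human IVF medium such as SAGE 1-Step, which may give you more epiblast cells to compare. Count blind, report pairs with zeros separately, and test whether sisters differ more than binomial sampling predicts, allowing for total cell number. For now, report that NANOG counts varied between sisters while CDX2 counts were similar.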